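A plasma amino acid assay is meant to tell you what was circulating in an animal. Leave mouse blood on ice for two hours, though, and arginine can plummet while ornithine climbs, probably because the enzyme arginase is still working. Collecting a sample doesn't necessarily stop its chemistry.

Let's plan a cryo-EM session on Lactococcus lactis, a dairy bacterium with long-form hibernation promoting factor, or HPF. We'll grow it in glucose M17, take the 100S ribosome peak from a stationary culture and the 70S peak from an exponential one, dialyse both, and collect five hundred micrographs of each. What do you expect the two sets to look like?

Once again, time passes between taking the sample and reading it, with potential reactants sharing a tube. We should be ready for less of what we collected and more of whatever it can become. For arginine, read single ribosomes. For ornithine, read dimers. The likely agent is HPF, although it acts as a tether, with no catalysis involved. It has two ribosome-binding domains in its dimeric form, and a 70S particle using only one can probably gather up a partner later. Expect only monomers, and you'll write off real pairs as crowding.

The analogy can't tell us how many there will be. It is a particular fact about this preparation that the exponential 70S sample can look as rich in true dimers as the stationary 100S sample. So screen both after dialysis, and call neither a dimer-free control. Look for a consistent junction between the small subunits, then classify dimers from both sets together, keeping track of their origins. If the origins mix across classes, pool the particles for your reconstruction.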